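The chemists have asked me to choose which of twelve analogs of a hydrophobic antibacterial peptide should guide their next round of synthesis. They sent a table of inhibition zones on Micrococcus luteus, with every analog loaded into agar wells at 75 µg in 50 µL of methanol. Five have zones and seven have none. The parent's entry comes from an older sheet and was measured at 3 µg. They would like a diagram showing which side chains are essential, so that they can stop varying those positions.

Retest the parent and all twelve analogs across a wide dose range before labeling any side chain essential. That is what I'll tell the chemists, because their diagram would treat each blank as lost activity. A hydrophobic peptide can produce a large zone at one loading and nothing at ten times more, and these analogs were tested at twenty-five times the dose known to work for the parent. A good analog could be among the seven blanks. Even the five zones could lie on falling curves, which would make their ranking misleading.

First I'll map the parent at 0.05, 0.5, 5, 50 and 100 µg, adding 3 and 75 µg to connect with the existing records. I'll hold methanol at 50 µL, include it alone, and note each concentration as mass over volume. The table's loading works out to 1.5 mg/mL.

Next come twofold steps around the parent's optimum and through any interval where its zone disappears. I'll lay out those plates to fit the widest pilot zone with room to spare.

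Then I'll compare the analogs near that optimum. A substitution might shift the active range, so none gets labeled inactive without the whole series. Wherever 75 µg is blank but less works, I'll place both doses from one stock on one lawn. A zone around only the weaker well means that I can't blame the sample's condition or the culture's sensitivity.

I'll base the diagram on each compound's lowest active, best and highest active doses, with all blanks plotted and no rising or saturating fit through a downturn. For compounds that turn down, I'll inspect the wells for precipitate and read a broth series at every concentration. High concentrations that still inhibit in broth would hint at poor delivery through agar, without proving it.

Support for this effect is sparse, and its mechanism is unsettled. Our compounds may all rise normally, in which case ordinary analysis holds over the doses tested. A few days of plates will show that before we commit to a synthesis.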